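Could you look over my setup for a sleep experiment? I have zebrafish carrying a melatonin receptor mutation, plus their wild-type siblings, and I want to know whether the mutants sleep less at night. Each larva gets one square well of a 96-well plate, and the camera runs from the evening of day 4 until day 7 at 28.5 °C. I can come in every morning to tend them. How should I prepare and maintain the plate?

Seal it with optical qPCR film and leave it shut until day 7. Fill the wells to about the rim, dry the rims, and press the film around each well. Exclude wells with bubbles, which can confuse tracking, and load spare larvae to compensate. Set movement thresholds with the film on.

Although oxygen seems a concern, larvae this age show no evident harm. Open wells grow saltier through evaporation, and each morning's refill abruptly dilutes them. That may explain their reportedly weaker behavior, though the link is untested. Confirm that wild types keep strong daytime activity throughout.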